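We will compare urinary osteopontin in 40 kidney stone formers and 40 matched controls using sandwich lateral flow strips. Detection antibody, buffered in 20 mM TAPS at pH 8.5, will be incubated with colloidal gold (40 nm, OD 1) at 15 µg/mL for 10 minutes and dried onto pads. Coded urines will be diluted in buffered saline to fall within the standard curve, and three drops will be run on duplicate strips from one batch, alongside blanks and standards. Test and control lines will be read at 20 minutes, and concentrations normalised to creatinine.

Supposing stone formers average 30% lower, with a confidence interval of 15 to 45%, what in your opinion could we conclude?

The comparison depends on line intensity tracking osteopontin in the same way in both groups. Coding the samples prevents reader bias, using one batch limits variation between strips, and dilution in buffered saline evens out urinary pH and salt while bringing samples onto the standard curve. Normalising to creatinine allows for differences in urine concentration, which is useful because stone formers are often told to drink more.

Bare gold colloid aggregates in saline, so it is worth working out whether there is enough antibody to protect it. At OD 1, 40 nm gold contains roughly 10¹¹ particles per mL, while 15 µg/mL of IgG supplies about 6 × 10¹³ molecules per mL. That is around 600 antibodies for each particle, whose surface has room for roughly 100 to 200. Adsorption takes only minutes, and a dilute buffer at pH 8.5 suits most IgGs, so the particles should be well covered. The same conjugate also serves the standards, patients and controls. Any modest loss of signal would be absorbed into the calibration, and serious aggregation would be evident from weak control lines and a poor standard curve. Sparse coating is therefore not a credible source of a 30% difference between groups.

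The confidence interval excludes no difference, although it leaves the size of the reduction fairly broad. Because the participants have already formed stones, the finding is an association and does not establish which came first.

You could conclude that stone formers in this population have lower immunoreactive urinary osteopontin relative to creatinine than matched controls, by about 30%, with reductions of 15 to 45% compatible with the data.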